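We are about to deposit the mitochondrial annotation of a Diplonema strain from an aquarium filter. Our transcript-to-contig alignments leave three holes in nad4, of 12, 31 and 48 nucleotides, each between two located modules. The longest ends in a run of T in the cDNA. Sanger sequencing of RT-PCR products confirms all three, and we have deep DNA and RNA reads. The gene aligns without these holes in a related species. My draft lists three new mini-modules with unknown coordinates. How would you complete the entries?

Those entries may belong to modules you already have. Dense A-to-I and C-to-U editing near junctions truncates alignments, and Sanger sequencing of cDNA cannot tell you where the bases are encoded. Your relative is only a guide, because editing varies between lineages.

At each hole, take the DNA continuing from the upstream module and the DNA leading into the downstream one, oriented like the transcript and somewhat longer than the hole. Collapse G into A and T into C in both DNA and cDNA, then extend from each side without gaps. Return to the real bases and accept only A-to-G and C-to-T changes from genome to cDNA. Be cautious if the 12-base hole splits into two short matches, which arise easily by chance. Any T run left over in the longest hole may be appended uridines.

Where a flank fits, move the boundary, delete the mini-module, and annotate substitutions and added uridines separately. Rule out variants with your DNA reads and remap the RNA with editing allowed. Otherwise, search all contigs and DNA reads just as tolerantly, and deposit unresolved stretches as unassigned.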